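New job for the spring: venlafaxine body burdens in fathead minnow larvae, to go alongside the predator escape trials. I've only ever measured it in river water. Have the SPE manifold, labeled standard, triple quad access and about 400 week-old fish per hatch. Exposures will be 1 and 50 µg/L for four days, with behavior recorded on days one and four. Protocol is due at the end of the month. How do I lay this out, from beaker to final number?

I'd measure pooled whole larvae by isotope dilution on days one and four, with the beaker as the replicate.

1. Run control, 1 and 50 µg/L with five beakers each and 24 larvae per 500 mL, at 25 °C on a 16:8 light cycle. That leaves about 40 for blank matrix.
2. Renew daily after feeding, and measure fresh and old water with your river method.
3. After each escape trial, euthanize ten larvae per beaker, rinse briefly three times, blot, weigh and freeze at −80 °C. Run trials in exposure water to prevent depuration.
4. Add labeled standard, bead homogenize in 0.5 mL cold acetonitrile with 0.1% formic acid, spin and extract again.
5. Evaporate and reconstitute in 100 µL starting mobile phase. Add mixed-mode cation exchange SPE only if suppression limits sensitivity.
6. Run calibrators from roughly 0.02 to 100 ng/mL, with blanks and spiked tissue QCs. Include O-desmethylvenlafaxine, the active metabolite.
7. Multiply extract concentration by volume and divide by wet mass for ng/g. Divide that by measured water concentration in µg/L for an accumulation factor in L/kg.

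Pilot the low dose first: 10 mg of tissue at 1 ng/g gives only 0.1 ng/mL. If that is below your quantification limit, pool twenty and use separate hatches for each time point.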